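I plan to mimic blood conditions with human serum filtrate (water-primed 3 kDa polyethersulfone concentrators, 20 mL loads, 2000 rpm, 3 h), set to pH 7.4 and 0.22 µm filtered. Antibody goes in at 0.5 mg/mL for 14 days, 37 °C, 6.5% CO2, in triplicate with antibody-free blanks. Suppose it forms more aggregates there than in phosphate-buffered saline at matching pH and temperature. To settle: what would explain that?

Let's first ask whether we have made the fluid we intended. These concentrators are designed for keeping the retained protein, so using the filtrate relies on small solutes passing freely and the membrane adding little. Sodium, chloride, bicarbonate and glucose are far below 3 kDa and pass at nearly their serum-water concentrations. Charge effects and leftover priming water should shift them by roughly a few percent, while priming removes most membrane preservative. We would need a much larger salt change to drive aggregation, so that explanation is weak.

Could we be counting mineral? Removing serum proteins removes inhibitors of calcium phosphate precipitation, but it also removes the bound calcium, nearly half the total. Our antibody-free blanks would reveal precipitation from the fluid itself, so an excess over them points to the antibody.

That leaves the real differences from phosphate-buffered saline. The filtrate contains calcium, magnesium, bicarbonate, glucose, amino acids and small redox-active compounds. Over two warm weeks, these can alter association between antibody molecules or promote disulphide exchange, oxidation and glycation.

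With pH matched during incubation and the blanks low, the likeliest explanation is that serum's small-molecule components destabilise this antibody more than plain buffer does. The comparison won't identify which one, but we can add candidates back to buffer and check whether the aggregates are disulphide-linked. The finding applies to protein-depleted serum, since albumin and other proteins may change the extent in blood.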